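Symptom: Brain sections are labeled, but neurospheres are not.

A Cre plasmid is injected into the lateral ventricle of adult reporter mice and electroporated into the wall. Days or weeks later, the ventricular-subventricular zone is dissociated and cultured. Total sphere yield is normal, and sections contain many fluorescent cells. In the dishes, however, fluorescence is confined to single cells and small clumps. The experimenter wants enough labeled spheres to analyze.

The likely cause is the delivery route. Electroporation from the adult ventricle mostly labels ependymal-layer cells and essentially misses the sphere-forming lineage. Estimates based on transfection efficiency therefore fail. Expect approximately zero labeled spheres with GFAP, Nestin or CAG promoters, even after eight weeks. A few labeled neurons may appear in vivo, but they do not show that sphere-forming cells were reached.

1. Change how you label. This is the decisive step. Give tamoxifen to GFAP-CreERT2 reporter mice, allowing for recombination in deeper astrocytes too. If the question concerns only cultured cells, transfect those directly. Keep electroporation for work on cells that contact the ventricle.

2. Pilot each method under consideration in about three mice, using tamoxifen induction as the positive control. Section parallel electroporated animals to rule out failed delivery.

3. Fix a minimum sphere size before scoring, and tally smaller clusters separately. Electroporated cells typically stall at 5-10 cells. Such clusters emerge within a week, are most numerous around two weeks, and are mostly gone by four.

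4. Passage anything that looks positive. Self-renewing spheres regrow, whereas the clusters disappear. Do not expect longer feeding, FGF2 or LIF to rescue them.

5. Calculate the labeled fraction, p, using full-sized spheres only. Mice required = labeled spheres wanted / (p × spheres per mouse). With no positives among N spheres, the approximate 95% upper bound on p is 3/N, ignoring animal variation. In that event, switch methods instead of adding mice.

6. Revisit any knockout made by this route. Normal sphere counts say little about a gene that the founding cells probably never lost.

The evidence is limited to small groups of young adults and one electroporation protocol, so let your pilot check it locally. Rare late contributions remain possible, and quiescent stem cells that escape electroporation may still form spheres. This advice does not extend to embryos, neonates, viral delivery or spinal cord.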